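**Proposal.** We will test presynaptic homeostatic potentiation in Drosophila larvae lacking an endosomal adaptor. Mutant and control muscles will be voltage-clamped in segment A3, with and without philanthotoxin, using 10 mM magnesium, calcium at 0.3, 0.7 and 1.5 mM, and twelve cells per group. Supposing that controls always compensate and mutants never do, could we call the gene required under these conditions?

**Review.** Both genotypes get identical treatment, so I checked whether that treatment might happen to suit only one. A system with a shifted working range can look dead when examined at a single setting outside it. At this synapse, some mutants show no compensation at 0.3–0.5 mM calcium, yet compensate at the assumed physiological 1.5 mM, and their genes can be wrongly called indispensable.

That error needs the higher concentrations to go unexamined. Your series reaches 1.5 mM and has compensating controls at each level, so failure throughout could not be blamed on low calcium.

Proceed as written. Given that outcome, report that the gene is required from 0.3 to 1.5 mM calcium, leaving open, as you already do, whether induction or expression fails.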